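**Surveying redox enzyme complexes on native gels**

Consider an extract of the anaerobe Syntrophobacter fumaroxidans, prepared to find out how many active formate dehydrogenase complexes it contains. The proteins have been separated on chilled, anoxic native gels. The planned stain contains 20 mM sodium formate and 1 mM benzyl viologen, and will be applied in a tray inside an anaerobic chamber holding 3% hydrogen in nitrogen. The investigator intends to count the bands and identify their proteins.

An activity stain reveals a complex only if it receives enough substrate to produce visible dye. This becomes a problem when hydrogenases are stained in chamber gas, because a few percent hydrogen gives only about 30 µM in solution, and even a major form may stay blank. An inventory of those enzymes calls for a sealed vessel under 100% H2.

Here the substrate is formate, dissolved in the stain at 20 mM. Its supply does not depend on the gas above the tray, and the chamber serves to exclude oxygen. The ordinary tray procedure is therefore appropriate.

1. Prepare the staining buffer anoxically, and let the trays stand in the chamber long enough to release their oxygen.
2. Take two identically loaded lanes, and keep a marker lane for estimating masses.
3. Immerse one lane in buffer containing 20 mM formate and 1 mM benzyl viologen.
4. Immerse the other in the same solution without formate. This routine blank reveals any other source of dye reduction, including hydrogenases using the chamber gas.
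5. Rock both gently at the same temperature, and photograph them at intervals until no new bands appear. Keep them in the chamber, because air bleaches reduced viologen. Add tetrazolium chloride if a permanent record is needed.
6. Score the bands that depend on formate, including faint ones, and record their apparent masses.
7. Excise those bands for mass spectrometry, and compare each apparent mass with the summed masses of candidate subunits, allowing for repeated copies.

Interpret the compositions with the usual care. Different complexes can migrate together, small subunits can go undetected, and some subcomplexes may form during electrophoresis. With those qualifications, the bands that require formate can be reported as the active forms detected in the extract.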